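Southern blotting is meant to confirm that an engineered mouse gene has replaced the original. A large duplication can preserve a normal copy, however, and extra probes and sequencing miss it, because a heterozygote's other chromosome gives normal signals anyway. Breeding that chromosome out exposes the copy. In general, added checks help only if they escape whatever fooled the first.

**Worked case**

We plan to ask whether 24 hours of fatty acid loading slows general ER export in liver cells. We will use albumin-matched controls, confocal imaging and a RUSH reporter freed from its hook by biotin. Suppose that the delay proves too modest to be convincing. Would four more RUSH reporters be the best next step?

Like extra probes, the new reporters would retain the original ambiguity. Each arrival time combines biotin entry, unhooking and transport. If lipid loading retards either of the first two, five modest delays could make a persuasive case against a healthy pathway.

Whether it does so is unknown. The grounds for suspicion come from prolonged starvation of epithelial cells, where RUSH can remain slow although other export assays have normalised.

Because RUSH cargoes cannot vouch for one another, the next step is to remove the hook, much as the breeder removes the chromosome. Time a self-aggregating FKBP cargo after adding 50 µM SLF ligand in each condition's medium. Since that trigger could also be affected, follow endogenous SNAP-tagged ERGIC-53, which has none. A general defect should slow both, as well as RUSH.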